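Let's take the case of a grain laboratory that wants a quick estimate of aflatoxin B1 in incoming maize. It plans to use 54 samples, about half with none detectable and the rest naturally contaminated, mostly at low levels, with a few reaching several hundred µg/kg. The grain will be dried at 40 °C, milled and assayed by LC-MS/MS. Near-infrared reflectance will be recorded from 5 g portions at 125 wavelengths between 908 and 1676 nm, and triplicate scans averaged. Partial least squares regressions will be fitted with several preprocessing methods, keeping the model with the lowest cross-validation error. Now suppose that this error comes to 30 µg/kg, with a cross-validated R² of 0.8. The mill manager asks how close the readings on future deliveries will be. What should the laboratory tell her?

At first sight, we might tell her that readings will typically be within about 30 µg/kg. But could 125 wavelengths and only 54 samples have given us a chance fit? Partial least squares compresses correlated wavelengths, and cross-validation exposes much overfitting, so those numbers alone are not fatal. However, we picked the winning model by the same error that we now want to quote, and only a few samples supply most of the variation. Any quirk shared by those few can earn an R² of 0.8. Moreover, aflatoxin at µg/kg levels is far too dilute to give its own near-infrared signal. At best, we are reading mould damage or grain composition, whose relation to toxin changes with farm and season.

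So we should tell her that future errors will probably exceed 30 µg/kg, by an amount we can learn only by freezing the model and testing new deliveries against LC-MS/MS. Even 30 is too coarse for limits of roughly 2–20 µg/kg, so she should accept loads using a validated immunoassay or chromatography.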